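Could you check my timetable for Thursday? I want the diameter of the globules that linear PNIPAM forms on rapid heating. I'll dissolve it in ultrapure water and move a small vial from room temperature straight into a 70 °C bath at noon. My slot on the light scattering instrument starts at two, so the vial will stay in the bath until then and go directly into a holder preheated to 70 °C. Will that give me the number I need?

Yes, it will. A two-hour wait becomes a problem when free PNIPAM is held at 70 °C in saline or PBS. There it goes on aggregating for hours and reaches micrometre sizes, so you would have to read promptly at a fixed delay. Your polymer is in pure water, where rapidly formed globules hold their size while they stay hot. The afternoon reading will represent what you made at noon.

Your heating also suits your question. Creeping through the transition near 32 °C would leave larger particles, but you are going straight into the bath.

Put the vial in as planned and note how fast the liquid warms, since the diameter is specific to that rate. Record the polymer concentration, which also affects the hot size. At two, transfer the vial without letting it cool and take your normal readings, stating whether they are weighted by intensity or volume. Expect globules larger than the dissolved chains you started with.

There is no need to swap slots with anyone, so keep your two o'clock booking.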